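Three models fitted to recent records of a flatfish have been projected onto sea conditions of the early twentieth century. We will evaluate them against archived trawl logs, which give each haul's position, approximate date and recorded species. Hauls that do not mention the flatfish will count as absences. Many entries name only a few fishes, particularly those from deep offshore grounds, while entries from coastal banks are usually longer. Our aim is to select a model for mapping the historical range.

We will vary the minimum number of species per haul to establish whether the model ranking is stable, without expecting better discrimination. Simply deleting short entries would move the test towards coastal banks, which may be predicted suitable whether or not the flatfish was logged. Easy true negatives would disappear along with missed presences. Specificity, the true skill statistic (TSS) and AUC may consequently fall while sensitivity and precision rise. This expectation rests on limited fossil evidence, so we assume no effect size.

1. We will fix each model's threshold on recent data, confirm that the logs contributed nothing to training, and assign each haul to every time slice its possible dates overlap.
2. Separately for presences and absences, we will compare the proportions of short and long entries predicted suitable. A higher proportion among long-entry absences means specificity will fall, and among long-entry presences it means sensitivity will rise. If length is unrelated to suitability, cleaner absences could still improve specificity.
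3. We will score all hauls, then raise the minimum by one species at a time to ten, stopping sooner if either class becomes scarce. Counts and prevalence will accompany every cutoff.
4. From true positives (a), false positives (b), false negatives (c) and true negatives (d), we will calculate sensitivity as a/(a+c), specificity as d/(b+d), and TSS as their sum minus one. Precision is a/(a+b), Sørensen is 2a/(2a+b+c), and F2 is 5a/(5a+b+4c). AUC will use the continuous predictions.
5. We will rank models within each cutoff and report any reversals. Declining AUC alone will not count as failure. Nor will gains in precision, Sørensen or F2 across cutoffs count as skill, since rising prevalence lifts them.
6. Selection will favour sensitivity, F2 and Sørensen, because even detailed logs omit species. To detect overprediction, we will inspect modern fit, historical TSS and AUC, and the scores obtained by predicting the flatfish in every haul.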